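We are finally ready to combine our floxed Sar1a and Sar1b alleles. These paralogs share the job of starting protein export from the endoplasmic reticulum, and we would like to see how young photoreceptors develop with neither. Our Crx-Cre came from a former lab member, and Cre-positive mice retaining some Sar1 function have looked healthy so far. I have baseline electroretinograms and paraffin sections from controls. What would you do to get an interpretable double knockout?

Trace that inherited Cre before you breed further. If it is the 12-kb promoter construct, replace it with BAC-Crx-Cre, the 219-kb version. Your healthy animals cannot vouch for it, because leftover Sar1 activity may be protecting every tissue where it recombines. Once the last copy goes, its activity in brain and retinal pigment epithelium could produce stunted, short-lived mice with retinal whorls, which you might mistake for a photoreceptor phenotype.

The BAC line leaves the pigment epithelium without detectable recombination, so layers and body growth can remain intact even when outer segments never appear. That expectation has limited backing and may not hold for Sar1. Test the line's territory yourself with tdTomato, examining photoreceptors, pigment epithelium, and bipolar cells.

Then generate double knockouts alongside Cre-negative littermates and stain sections for loss of both proteins. Examine architecture and ciliary ultrastructure in nine-day-old pups, record light responses at about fifteen days, and section again at about seventeen. Investigate any malocclusion or poor weight gain as possible deletion elsewhere.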